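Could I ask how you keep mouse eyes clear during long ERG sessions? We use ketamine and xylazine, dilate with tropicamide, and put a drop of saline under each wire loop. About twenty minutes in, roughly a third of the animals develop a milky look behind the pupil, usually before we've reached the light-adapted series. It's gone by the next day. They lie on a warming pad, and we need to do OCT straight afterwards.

That sounds like the reversible lens opacity common under ketamine and xylazine. It is mainly driven by evaporation from unblinking eyes, and saline dries too quickly to prevent it.

- Cover the eyes from induction. Give tropicamide a minute to absorb, then apply 0.3% hypromellose gel, or 2.5% if that runs off. Ideally add clear mouse contact lenses or use contact lens electrodes. With loops alone, top up about every ten minutes between series, sparingly, since excess can shunt the signal.
- Check that rectal temperature stays near 37°C, because cooling contributes even on a pad.
- If clouding persists, review the xylazine dose with your vet. Isoflurane is a fallback, but it alters ERG responses, so avoid switching midstudy.

To confirm the cause quickly, give a few mice gel and a lens on one eye and your usual saline on the other. If only the saline eye clouds, it's exposure. If both do, look at temperature and anaesthetic.

Keep the eyes covered during transfer, and have the OCT ready beforehand. Image through the contact lens, or replace the gel with thin artificial tears just before scanning. An established opacity may not clear during that anaesthetic, so rescan those animals another day, and flag their ERGs because clouding scatters the stimulus.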